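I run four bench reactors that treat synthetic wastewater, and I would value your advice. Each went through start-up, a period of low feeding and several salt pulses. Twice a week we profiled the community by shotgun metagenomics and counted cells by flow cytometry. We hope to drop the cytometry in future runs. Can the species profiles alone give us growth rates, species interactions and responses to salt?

Your existing counts can settle this. Express each as a multiple of the overall average, and take the variance of those values. A result close to or beyond 1 means you should keep the cytometer if growth rates matter. A much smaller result suggests profiles will serve for similar runs.

A log-ratio Lotka-Volterra model ignores changes in cell density. Density enters only through interactions, yet under large swings these stay moderately faithful to an absolute fit, while growth rates can lose any resemblance. Responses to perturbations such as salt carry over best.

That pattern comes from scant mouse gut evidence, so confirm it in your reactors:

1. Smooth the K species fractions as (p + 0.001)/(1 + 0.001K), and multiply by scaled counts for abundances.
2. Pick a steady, always-detected reference species.
3. Ridge-regress log-ratio change per day on prior fractions, and log-abundance change per day on prior abundances, including salt and feeding in both. Tune each parameter class's penalty on withheld reactors.
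4. Subtract the reference's absolute coefficients, and correlate the fits class by class.

Rely on profiles only for classes that agree, and read those as differences from the reference.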